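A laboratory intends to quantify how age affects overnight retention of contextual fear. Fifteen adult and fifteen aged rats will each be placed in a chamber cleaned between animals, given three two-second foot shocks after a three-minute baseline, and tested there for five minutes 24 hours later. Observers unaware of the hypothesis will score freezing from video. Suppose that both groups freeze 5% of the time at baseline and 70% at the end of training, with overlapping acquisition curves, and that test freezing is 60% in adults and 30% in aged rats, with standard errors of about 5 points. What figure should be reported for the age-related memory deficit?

Scored freezing measures immobility, which depends on how strongly the rat was trained and whether it can express fear, as well as on what it remembers.

One possibility is that aged rats feel the shock less and so receive weaker training. To explain a halving of test freezing, that difference would need to be substantial, and it should appear as slower or lower acquisition. Instead, the curves overlap throughout and end at 70%, which leaves room below the ceiling. A subtle sensory difference remains possible, but it is unlikely to account for this gap.

Age could also change mobility. However, both groups freeze 5% at baseline and reach the same level after shock, so aged rats are neither simply inactive nor unable to freeze. General inactivity would, if anything, hide a deficit. With equal retention, you would expect both groups to test near 60%.

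Report a deficit of 30 percentage points in 24-hour contextual freezing, with 30% in aged rats against 60% in adults. The standard error of the difference is about 7 points, giving a 95% confidence interval of roughly 15 to 45 points. This is half the adult freezing level and is reasonably read as impaired overnight retention after comparable acquisition.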